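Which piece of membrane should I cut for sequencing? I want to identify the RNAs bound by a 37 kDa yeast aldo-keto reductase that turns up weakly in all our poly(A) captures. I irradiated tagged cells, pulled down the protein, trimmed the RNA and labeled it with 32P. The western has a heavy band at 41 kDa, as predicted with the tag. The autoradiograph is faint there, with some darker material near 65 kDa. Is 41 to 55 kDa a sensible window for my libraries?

**Best answer:** Find out what sits at 65 kDa before cutting. A weakly captured protein may bind through a scarce form that runs elsewhere, and your window could discard the RNA you want.

Probe the radioactive membrane itself for the tag, expose long enough to see minor bands, and overlay the images. Look for a tag band under the 65 kDa label, with both missing from untagged cells and the label requiring UV. Then divide each band's background-subtracted radioactivity by its own unsaturated tag signal.

If the upper tag band also occurs without UV, attached RNA does not explain its position. If it needs UV, titrate the RNase and consider a crosslinked partner. Neither outcome proves that a separate form existed in cells. Exclude cleavage in the lysate by varying incubation time and protease inhibitors, especially for anything below 41 kDa.

If the band passes, make separate libraries from both regions, with matching untagged slices. Keep the main region, since its RNA may simply label poorly. Minor-form binding has little precedent, and label without matching tag may belong to a partner.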